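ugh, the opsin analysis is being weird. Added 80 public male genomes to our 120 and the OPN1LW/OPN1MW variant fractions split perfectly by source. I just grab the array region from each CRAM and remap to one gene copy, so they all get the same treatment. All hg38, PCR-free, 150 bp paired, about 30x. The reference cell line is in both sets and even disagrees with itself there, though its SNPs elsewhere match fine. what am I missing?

Most likely the two sets were aligned differently before you touched them, so grabbing the same region collects different reads. Remapping to one copy can't recover opsin reads placed outside your interval, and wrongly included reads can create false variants. "hg38" can include different alt, patch and decoy contigs or masking. The cell line disagreeing only here fits that.

Compare the @SQ and @PG header lines for contigs, checksums, aligner, version, options and alt handling. Don't assume that pipelines billed as equivalent, such as Sentieon and BWA-MEM, place repeat reads alike. Also make sure your interval covers the whole array, including OPN1MW2 and OPN1MW3, and that extraction has no mapping quality filter, since many of these reads have MAPQ 0.

The deciding test is to take both cell line CRAMs back to complete paired FASTQs, decoding each with its own reference and grouping by read name. Align both to the whole genome with the pipeline used for your 120, then extract and remap. If they agree, do the same for all 80 public genomes, and any of yours aligned differently.

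A cheaper option is to see where the missing reads sat in the original CRAMs, and realign just the array, those locations, mates and unmapped reads to the whole genome. Placement can vary between people, so use that shortcut only if its calls match full realignment in several samples from each source.

If the cell line results still disagree, check whether the public files had reads removed, and get the original FASTQs if so. Otherwise, compare insert sizes and GC bias, and keep source as a covariate. Array depth relative to unique chrX sequence is a handy check throughout, as it should give matching copy numbers for the cell line.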